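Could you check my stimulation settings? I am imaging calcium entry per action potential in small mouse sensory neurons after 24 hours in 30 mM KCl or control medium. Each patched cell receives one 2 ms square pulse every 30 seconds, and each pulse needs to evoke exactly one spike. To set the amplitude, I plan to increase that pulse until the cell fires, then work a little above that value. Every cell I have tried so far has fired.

Your plan is fine. Square pulses can mislead when you use them to judge overall excitability, because an onset spike can persist in a cell that fails during slow or sustained input. You only need isolated spikes from 2 ms pulses, and you are calibrating with that very stimulus, so the concern does not apply.

Hold all cells at the same potential, raise the pulse until it fires consistently, and add a modest margin. Confirm one spike per pulse in the voltage trace, then go ahead with imaging.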